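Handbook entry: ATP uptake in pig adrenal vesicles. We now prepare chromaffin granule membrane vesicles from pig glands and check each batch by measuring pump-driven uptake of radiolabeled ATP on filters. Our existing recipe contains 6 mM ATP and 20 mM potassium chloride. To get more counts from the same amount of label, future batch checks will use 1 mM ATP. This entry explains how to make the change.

Most people would simply dilute the ATP, but the chloride optimum falls with ATP, so the old buffer may now inhibit.

1. Hold ATP steady with creatine phosphate and creatine kinase. Exclude phosphoenolpyruvate, sulfate and phosphate, which inhibit uptake.
2. Titrate chloride from 0 to 100 mM, subtracting bafilomycin blanks to isolate pump-dependent uptake. Sample closely around 5 mM, the bovine optimum, since pigs may differ.
3. Work at the peak. Excess chloride suppresses uptake while most membrane potential remains, so boosting potential will not help.
4. Retitrate whenever ATP changes.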